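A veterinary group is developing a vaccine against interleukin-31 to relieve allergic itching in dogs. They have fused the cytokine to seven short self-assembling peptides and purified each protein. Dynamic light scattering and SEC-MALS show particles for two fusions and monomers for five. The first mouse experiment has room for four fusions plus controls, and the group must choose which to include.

Keep all five apparent monomers eligible for immunization. The reason follows from how sizing data arise.

For a reversible assembly of n subunits, [oligomer] = K[monomer]^n. Dilution therefore depletes weak oligomers steeply, and both instruments can report monomer in buffer for a fusion that is much more immunogenic than unfused antigen. Crowded tissue might favor assembly, or the peptide might engage antigen-presenting cells. Neither explanation is proven.

An oligomer held by several receptors should also detach slowly, and a protein that behaves differently in tissue may linger in lymph nodes. This leads to five steps.

1. Reject fusions for poor purity, precipitation, inadequate yield or lost native binding. Record size without setting a minimum, and save monomeric fractions.

2. Immobilize the receptor on a surface plasmon resonance chip. Inject fused and unfused cytokine at equal molarity, such as 200 nM for two minutes, and follow dissociation for fifteen minutes. For simple binding, the response decays from its starting value as R = R0 exp(−koff × t), so ln(R/R0) against time has slope −koff. Repeat about six times, because differences may be slight. A slope shallower beyond replicate scatter favors a fusion, but an unchanged slope does not exclude it.

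3. If mice can be spared, inject comparably dye-labeled fused and unfused cytokine into opposite footpads. Compare popliteal nodes within animals for at least 72 hours, since a fusion that trails at one day can lead at three.

4. Fill the four groups using these hints, prior evidence of peptide assembly and peptide diversity. Include apparent monomers, and break ties toward small or shielded scaffolds, which tend to attract fewer antibodies.

5. Immunize alongside unfused cytokine with identical boundaries, dose and adjuvant. Measure neutralization, antigen titers and anti-scaffold titers.

The supporting evidence is narrow and provides no cutoffs, so check whether any screen tracked your outcome.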